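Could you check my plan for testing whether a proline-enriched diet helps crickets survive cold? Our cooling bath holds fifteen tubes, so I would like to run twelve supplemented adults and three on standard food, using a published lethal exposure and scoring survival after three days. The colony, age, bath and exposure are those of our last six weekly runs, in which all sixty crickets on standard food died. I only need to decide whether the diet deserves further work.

Your allocation is suitable for that decision. A small control group causes trouble when nobody has confirmed that the exposure kills untreated animals locally, because ordinary survivors then get counted as rescues. Your weekly runs supply that confirmation. Sixty deaths out of sixty put the one-sided 95% ceiling on untreated survival at 1 − 0.05^(1/60), which is about 5%.

Go ahead as follows.

1. Assign the fifteen crickets to their diets at random, and randomize their positions in the bath.
2. Keep handling, cooling and recovery as they were, and log the temperature. The three controls serve as a check that this run behaves like the others.
3. Set your criterion now at three or more survivors among the twelve. With a true survival rate of 5%, that would happen by chance only about 2% of the time.
4. Choose an injury measure, such as righting time, in advance and score every survivor.

If the controls die as usual and the criterion is met, take the diet forward. Include the sixty earlier controls when you write it up.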